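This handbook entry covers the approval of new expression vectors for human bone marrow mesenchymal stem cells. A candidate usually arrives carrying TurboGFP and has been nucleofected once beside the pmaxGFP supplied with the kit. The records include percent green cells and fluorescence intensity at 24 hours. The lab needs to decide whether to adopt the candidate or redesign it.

1. Clone the candidate's exact reporter, including its translation start context, into the kit backbone. Related GFPs are not interchangeable. Nonaggregating TurboGFP gives dimmer cells and fewer positives than pmaxGFP's reporter, so skipping this step flatters the kit vector.
2. Keep the reporter in the same position in both plasmids, because bicistronic messages express less, especially downstream of an IRES.
3. Nucleofect equimolar amounts of the candidate (A), the recloned control (B) and the original pmaxGFP (C) separately. Include a nonfluorescent plasmid to set the gate.
4. Repeat on separate days and form ratios within each day, since culture and reagent conditions can shift results twofold.
5. Calculate A/B for the vector effect and B/C for the reporter effect, using both percentage and intensity. A/C mixes the two effects.
6. Adopt the candidate if A matches B, even when both trail C, because that gap belongs to the insert. If A trails B, test the promoter and intron first.
7. Measure uptake independently before recording poor delivery, because weak expressers hide in autofluorescence.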